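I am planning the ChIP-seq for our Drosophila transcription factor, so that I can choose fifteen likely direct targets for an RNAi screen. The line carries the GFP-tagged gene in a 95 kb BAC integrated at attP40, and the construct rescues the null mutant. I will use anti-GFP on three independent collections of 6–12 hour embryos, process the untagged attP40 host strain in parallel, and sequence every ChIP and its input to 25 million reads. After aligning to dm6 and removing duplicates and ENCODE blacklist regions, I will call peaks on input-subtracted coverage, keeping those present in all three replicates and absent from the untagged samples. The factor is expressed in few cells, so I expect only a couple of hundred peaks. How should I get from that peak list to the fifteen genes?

With only a couple of hundred peaks, it is tempting to take the tallest and name the nearest genes, so consider what could make a peak tall. The rescue argues that the tagged protein binds its important sites. Three collections deal with sporadic noise, and the untagged strain should remove most antibody artifacts and sticky promoters.

That strain does differ from yours by more than GFP, though. It lacks the BAC, whose reads will map back onto the native 95 kb interval in dm6. If the insertion is homozygous, you have roughly four copies of that interval against two elsewhere. Subtracting input removes the extra background only where ChIP and input match. Wherever open chromatin gives a modest nonspecific excess, doubling the DNA doubles that excess too. Such a bump could pass your threshold in all three replicates while staying below it in the host, and the blacklist knows nothing about your transgene.

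Because the factor is in few cells, real peaks will probably be weak, so even a few of these bumps could take places in your fifteen. They would also look appealing, suggesting that the factor regulates itself and its neighbors. I am sure subtraction leaves this bias, though I cannot say how many peaks it will create. Dividing by the matched input cancels copy number, which makes it the better basis for ranking.

The other uncertainty is which gene a peak serves. Fly enhancers often lie in introns or skip a neighbor, so proximity is much more persuasive when the gene is expressed in your factor's cells at 6 to 12 hours. Abundance in whole embryos would be a poor guide for such a small population.

So rank the peaks by fold enrichment over their own inputs, relative to the same ratio in the untagged strain. Set aside those within the BAC interval or any fly marker gene carried by the vector, since autoregulation is plausible but needs its own test. Then work down the list, favoring peaks with the factor's motif near the summit if one is known, and take the first fifteen distinct nearby genes whose expression fits those cells and stages.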